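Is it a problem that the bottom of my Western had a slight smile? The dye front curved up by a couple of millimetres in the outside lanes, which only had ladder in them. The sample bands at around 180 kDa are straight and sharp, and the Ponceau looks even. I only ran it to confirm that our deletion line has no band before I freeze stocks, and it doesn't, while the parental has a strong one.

No, that's not a problem, so go ahead and freeze your stocks. A couple of millimetres of curve at the dye front in the ladder lanes has no bearing on straight, sharp bands at 180 kDa. The strong parental band shows that the antibody and transfer worked, and the even Ponceau shows that the deletion lane was properly loaded. There's no need to rerun it.

A slight smile usually means the middle of the gel ran a little warmer than the edges, or that the outer lanes differed in salt or volume. If you'd like a tidier gel for a figure, run at around 100 V with a full tank of cool buffer, and make the ladder and any empty wells up to the sample volume with 1x loading buffer.

Save the uncropped blot and Ponceau image with the clone name and passage number, and keep a spare cell pellet as you freeze, so you have matching material for any later genotyping.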